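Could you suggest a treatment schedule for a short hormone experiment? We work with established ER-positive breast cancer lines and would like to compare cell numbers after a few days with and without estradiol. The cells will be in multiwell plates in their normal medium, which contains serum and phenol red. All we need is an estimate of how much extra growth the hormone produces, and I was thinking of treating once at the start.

Plan on a complete change of medium and treatment every day. ER-positive breast cancer cells such as MCF-7 and T47D release something into unchanged medium that lifts baseline growth and blunts their estradiol response. A single dose can therefore look inactive without background estrogen being saturating, and extra hormone does not fix it. Begin the day after seeding 12-well plates, using fresh medium with about 1.1 nM estradiol or vehicle. Renew both groups daily, count three days after the first treatment, and divide the estradiol count by that of the equally refreshed vehicle wells.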